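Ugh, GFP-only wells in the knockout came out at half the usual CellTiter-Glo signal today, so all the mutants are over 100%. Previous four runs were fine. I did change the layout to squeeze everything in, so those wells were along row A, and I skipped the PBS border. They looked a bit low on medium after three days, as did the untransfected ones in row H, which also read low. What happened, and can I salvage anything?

This is almost certainly an edge effect. Without the PBS border, the outer wells evaporated, concentrating the medium and slowing growth. Your GFP controls were in row A, so dividing by them inflated every mutant. The low untransfected wells in row H point to position rather than transfection.

You can probably salvage comparisons among the interior wells. Plot the raw luminescence as a plate map, drop the whole perimeter, including columns 1 and 12, and check whether rows B and G also dip. If you have wild-type or another reference construct in the interior, normalise to that and recalculate your previous four runs the same way to see whether they agree. Percentage of GFP-only isn't recoverable, so keep this plate out of that pooled analysis and note why. Don't double the controls or borrow earlier values, because absolute signal varies between runs.

For the repeat, assuming 96 wells, fill the perimeter with 200 µl PBS and scatter the controls among the inner 60. If everything won't fit, use two plates, each with its own GFP-only wells. Top up the incubator's water tray, and leave freshly seeded plates at room temperature for 20 to 30 minutes so the cells settle evenly. Before adding CellTiter-Glo, equilibrate for 30 minutes on the bench, since temperature gradients also distort edge readings.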